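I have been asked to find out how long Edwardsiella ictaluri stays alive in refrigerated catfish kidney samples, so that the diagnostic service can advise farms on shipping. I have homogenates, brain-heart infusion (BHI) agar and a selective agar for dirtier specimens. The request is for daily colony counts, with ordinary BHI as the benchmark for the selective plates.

My benchmark needs fixing first. On ordinary BHI agar, this species can form patches instead of countable colonies, and I could mistake poor growth for death in storage. Bovine liver catalase restores separate colonies, probably by removing peroxide. I will add it, filter-sterilized, at 100 U/mL to both agars once they cool to 45–50 °C. Selective recovery gets judged against BHI with catalase, since two unsupplemented media could fail together. The evidence comes from one strain, so I will first plate our isolate with and without the enzyme.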